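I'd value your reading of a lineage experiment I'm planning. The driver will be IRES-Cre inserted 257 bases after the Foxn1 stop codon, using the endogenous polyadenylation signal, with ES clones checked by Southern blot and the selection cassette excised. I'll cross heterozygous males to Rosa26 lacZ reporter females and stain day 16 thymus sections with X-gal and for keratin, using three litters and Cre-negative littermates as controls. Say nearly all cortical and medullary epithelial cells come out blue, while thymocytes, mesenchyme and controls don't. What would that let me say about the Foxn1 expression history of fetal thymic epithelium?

Let's draw the chain: Foxn1 transcription makes Cre, Cre permanently activates lacZ, and every descendant inherits it. Blue therefore records expression in a cell or its ancestors.

Could our 3' UTR insertion reduce Foxn1 output enough to distort the thymus? It could affect the message, but we retain the coding sequence and polyadenylation signal, remove the selection cassette and have a normal second allele. Even null heterozygotes form a cortex and medulla, with at most a modest reduction in size, so this shouldn't change our reading.

Could Cre have acted in the germline or early embryo? Our reporter comes from the mother, so it first meets Cre at fertilisation, and recombination that early would also label thymocytes and mesenchyme. Their lack of staining argues strongly against that, while the Cre-negative littermates exclude background galactosidase.

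So we can conclude that nearly all cortical and medullary epithelial cells at day 16 have expressed Foxn1 or descend from cells that did. We can't say that they still express it, when they began, or that both compartments share one bipotent progenitor. The few unstained cells could reflect incomplete recombination or staining, so they don't establish a Foxn1-independent lineage.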